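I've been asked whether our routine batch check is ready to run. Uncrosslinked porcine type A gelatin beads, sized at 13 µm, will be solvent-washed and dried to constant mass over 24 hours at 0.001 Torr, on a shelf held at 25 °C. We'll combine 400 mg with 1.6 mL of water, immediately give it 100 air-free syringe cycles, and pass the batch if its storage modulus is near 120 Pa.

The obvious fear in drying a protein is heat damage, but a shelf at 25 °C won't cook anything.

I'm less comfortable that we judge the drying by weight alone, when the next operation depends on speed. A balance tells me that the liquid has stopped leaving. It says nothing about how readily liquid will go back in, and a solid's drying history can change that. If a test allows only a moment for uptake, a sluggish material looks just like a defective one.

Our moment is the minute or two of syringe mixing. These beads bond through hydrated surfaces, and at this drying pressure they become several times slower to absorb a droplet, for molecular reasons that aren't established. Much of our pushing would probably be over before they could stick. I'd expect a low modulus, and we could discard a usable batch.

So I won't approve it yet, because high vacuum delays hydration and gelation without any help from heat. I'll specify a thin layer, ventilated for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, then sealed at stable mass with no vacuum finish. Before mixing, I want to see a 20 µL droplet disappear in about one second. For any powder that has been vacuum-dried, I'll write in a 60-minute rest in the water before cycling begins.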